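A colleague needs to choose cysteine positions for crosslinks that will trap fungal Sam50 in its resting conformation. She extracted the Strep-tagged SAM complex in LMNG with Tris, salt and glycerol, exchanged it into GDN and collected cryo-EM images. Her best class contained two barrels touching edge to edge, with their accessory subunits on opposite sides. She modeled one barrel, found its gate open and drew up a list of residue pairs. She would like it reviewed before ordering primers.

The primers should wait. In mitochondria, the accessory subunits all face the cytosol, so this class is an inverted dimer formed after extraction. Its contact involves the very strands whose spacing she is measuring. The gate might also open in an isolated complex, but this map cannot establish that. Modeling one half leaves the contact's influence in place, and rejecting dimers computationally wastes much of the preparation.

She should make a new sample with arginine present from the first exposure to detergent until affinity elution is complete. Adding it to the old sample is not known to undo pairing.

1. Prepare cold 100 mM Tris-HCl, 150 mM NaCl, 10% glycerol and 200 mM arginine with protease inhibitors, and confirm a final pH of 8.0. Suspend membranes in it at about 10 mg/mL protein.
2. Add LMNG to 2%, extract for 1.5 hours, clarify and load onto Strep-Tactin.
3. Rinse the resin with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN. Release the complex by including 2.5 mM desthiobiotin.
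4. Gel-filter into 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Arginine is no longer needed here. Concentrate to about 5–6 mg/mL.
5. Run blue-native PAGE beside a parallel preparation lacking arginine, making sure to include the concentrated samples. Check subunit retention by SDS-PAGE.
6. Since the best dose is unsettled, use the lowest that gives predominantly single complexes. Some dimers will probably persist, so watch for them during two-dimensional classification.

She can then reconstruct the single complex and measure the gate again. Those distances are a sounder basis for choosing cysteines, and crosslinking in intact mitochondria can test whether they hold in the membrane.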